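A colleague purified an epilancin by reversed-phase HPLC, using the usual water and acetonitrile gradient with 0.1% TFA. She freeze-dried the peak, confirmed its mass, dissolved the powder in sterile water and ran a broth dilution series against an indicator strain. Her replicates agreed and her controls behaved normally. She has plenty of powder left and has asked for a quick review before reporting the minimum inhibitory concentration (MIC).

The telling detail is that a strongly cationic peptide went from TFA-containing solvent to the assay with only drying in between. Free TFA evaporates, but trifluoroacetate stays paired with basic residues. It can make an epilancin look much less potent, even at levels too low to affect bacteria directly. Agreement among replicates cannot reveal this, because they all contain the same salt.

She should repeat the assay with the chloride salt:

1. Set aside a little powder and dissolve the rest in 2 mM HCl, using about 3 mL per mg for a 3 kDa peptide with eight basic groups.
2. Freeze it in liquid nitrogen and lyophilize overnight to dryness.
3. Repeat with fresh acid for at least three rounds in total.
4. Only then dissolve it in sterile water, remeasure the concentration and confirm the intact mass.

The benefit is reported for epilancin 15X, although its exact size and mechanism are unsettled. She can check her own peptide by assaying the reserved powder alongside at equal molarity, with replicates. A single twofold difference would be ordinary variation.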